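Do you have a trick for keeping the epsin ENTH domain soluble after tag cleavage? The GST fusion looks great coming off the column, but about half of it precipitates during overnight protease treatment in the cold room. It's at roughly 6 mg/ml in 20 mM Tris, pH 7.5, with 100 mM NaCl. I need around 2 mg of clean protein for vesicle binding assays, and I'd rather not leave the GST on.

My best bet is that it's too concentrated for that little salt once it loses the GST. Dilute to 1 to 2 mg/ml before adding protease, and cleave in 20 mM Tris or HEPES, pH 7.5, with 300 mM NaCl, 1 mM DTT and 5 to 10% glycerol. Leave the tube still, since foaming encourages aggregation.

First try 50 µl digests at 1.5 and 6 mg/ml, each with 100 and 300 mM NaCl, then spin and run supernatants and pellets on a gel.

- If dilution or salt rescues it, scale up that condition.
- If intact ENTH still precipitates, check that the pH is at least a unit from your construct's pI. Tris adjusted to 7.5 at room temperature is about 8.1 in the cold.
- If you see smaller fragments, particularly with thrombin, use less protease for 2 to 4 hours.

Cleaving on the beads in a dilute slurry is a good fallback and leaves the GST behind. Finish with gel filtration, keeping in mind that your current soluble half may already provide 2 mg if it runs as a monomer.

For the vesicle assays, bring the salt to about 150 mM and preclear the protein at 100,000 g for 15 minutes. Include a sample without vesicles, because pelleted aggregates look like binding.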